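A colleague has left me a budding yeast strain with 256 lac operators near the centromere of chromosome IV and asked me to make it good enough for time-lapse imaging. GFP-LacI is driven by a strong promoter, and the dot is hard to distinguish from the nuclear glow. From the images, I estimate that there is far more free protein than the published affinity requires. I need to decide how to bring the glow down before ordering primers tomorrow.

Most people would add a degron, expecting the operators to stay full. But degradation can also remove bound LacI, acting as an extra off-rate: Kd,app = (koff + kdeg)/kon. Because LacI dissociates slowly, I could get a dot over ten times dimmer than stable protein gives at the same glow. That size is known for just one degron, so any such fusion would need comparing at matched background. I'll order primers for weaker promoters, leave the protein stable, and keep the lowest expression at which dot intensity is still near its plateau.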